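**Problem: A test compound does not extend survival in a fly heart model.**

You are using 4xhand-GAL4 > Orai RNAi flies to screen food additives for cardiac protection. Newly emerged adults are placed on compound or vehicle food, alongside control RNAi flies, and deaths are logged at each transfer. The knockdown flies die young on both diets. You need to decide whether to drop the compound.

Most people would raise the dose first, but a heart drug may have no effect on what is killing many of these flies. With this driver, Orai knockdown also blisters and tears wings, probably by impairing the wing hearts, where hand is active too. Flies may then stick to the food. The lifespan gap can look two to three times as large as it does without wings, which could conceal a benefit.

**Remedy:** Restart with adults on the day they emerge. Note wing damage, then snip off both wings near the hinge under brief CO₂ in every genotype and diet group. Keep up to ten flies per vial at 25 °C, scoring and transferring every three days. Use at least three cohorts of about 30 per group. For each diet, subtract the knockdown's Kaplan–Meier median from the control's, and ask whether the compound narrows that gap by extending knockdown survival.

**Confirm:** Retest with tinC-GAL4, which leaves wings undamaged. Trapping has not been shown directly, so also tally stuck flies in parallel unclipped vials.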